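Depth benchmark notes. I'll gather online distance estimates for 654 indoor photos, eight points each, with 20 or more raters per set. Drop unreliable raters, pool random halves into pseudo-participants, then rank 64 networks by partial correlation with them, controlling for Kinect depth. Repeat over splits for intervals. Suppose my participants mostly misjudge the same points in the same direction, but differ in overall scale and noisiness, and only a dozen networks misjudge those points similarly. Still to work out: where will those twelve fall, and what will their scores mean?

Your comparison sets an average of people against single networks, so it is worth asking whether pooling creates an error pattern that nobody has. That would require subgroups with different or opposing biases, whereas yours mostly err in the same direction at the same points. Averaging will preserve that pattern and reduce the noise. Correlation ignores overall scale, and although different raters on different sets can leave some scale variation, averaging ten or more should make it a modest dilution affecting all networks.

The other thing that needn't cancel is the reference. Both residuals are taken against the same Kinect depths, so sensor errors, or a shared curvature that linear adjustment leaves behind, can give unrelated networks a positive score. To upset the ranking, that contribution would have to rival the shared human error. Kinect errors on valid indoor surfaces are roughly centimetres, while human errors are likely to be tens of centimetres. Curvature may lift the baseline, but strong shared compression would itself count as misjudging the same points. Masking invalid pixels and checking a spline adjustment should be enough.

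Expect the twelve to occupy the top of the ranking, with clearly positive partial correlations and the others lower, though neighbours may swap places across splits. Their scores will measure how closely their departures from measured depth follow the departures people share, best read against the partial correlation between your human halves. They will exceed typical correlations with a single noisy rater, and they won't by themselves indicate greater accuracy or a human-like mechanism.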